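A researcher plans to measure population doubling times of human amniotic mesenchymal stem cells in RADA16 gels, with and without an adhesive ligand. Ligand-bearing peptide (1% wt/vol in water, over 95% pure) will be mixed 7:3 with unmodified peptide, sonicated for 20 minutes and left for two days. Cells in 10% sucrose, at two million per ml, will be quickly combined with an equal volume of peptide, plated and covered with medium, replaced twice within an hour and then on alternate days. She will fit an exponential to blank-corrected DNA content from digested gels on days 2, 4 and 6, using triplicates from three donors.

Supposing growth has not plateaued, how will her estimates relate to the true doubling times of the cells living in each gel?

The fitted doubling time depends on the proportional rise in DNA between days 2 and 6, so anything that merely multiplies all three readings by the same factor drops out. That includes seeding differences and a constant fractional DNA recovery.

The main concern is death during embedding. RADA16 in water is acidic, at roughly pH 2 to 3, and cells in sucrose have little buffering until medium arrives. Quick mixing and two early medium changes keep that exposure short, however, and most cells should survive. Any early loss also precedes the first measurement. If one gel starts with a fifth fewer living cells, its curve has a lower intercept but the same slope. Continuing toxicity is unlikely with purified, washed peptide of this kind.

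Dead cells could still matter if their DNA stayed in the gel, since a cell-free blank would not remove it. As a rough illustration, take a true doubling time of 48 hours, with dead cells supplying a tenth of the day 2 signal and all their DNA persisting. The measured rise would be 3.7-fold instead of fourfold, giving about 51 hours. Reaching 72 hours would require about half the day 2 signal to come from dead cells. That would suggest a failed encapsulation, readily seen with a live/dead stain. Nuclease activity and medium changes should also clear some of this DNA, and both gels undergo similar acid exposure.

Her estimates should therefore approximate the true population doubling times in each gel, with at most a modest bias towards longer values. A clear difference between gels can be read as a ligand effect on net growth over days 2 to 6, rather than on initial survival. As with any population doubling time, this reflects division minus ongoing loss, and so need not equal the cell cycle time.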